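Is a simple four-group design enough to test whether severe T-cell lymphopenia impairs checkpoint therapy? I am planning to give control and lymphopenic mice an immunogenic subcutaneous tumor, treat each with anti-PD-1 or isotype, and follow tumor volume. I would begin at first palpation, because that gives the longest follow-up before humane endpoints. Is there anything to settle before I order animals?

The groups are fine, but settle the starting size first. Anti-PD-1 can slow a just-palpable, immunogenic tumor in a severely lymphopenic mouse, while an advanced tumor can resist it in a healthy one. Neither shared success nor shared failure shows that lymphopenia never matters.

1. Run antibody against isotype in intact mice at several sizes, including first palpation and 100–200 mm³. Responses of larger tumors vary from lab to lab, so you need your own answer.
2. Run your four groups at the biggest size that responds, and test the host × treatment × time interaction. Keep that design if it reproducibly separates the hosts. If they respond alike, make the challenge harder.
3. If advanced tumors resist even in controls, precede the antibody with local radiation and cisplatin, and verify that controls now gain from anti-PD-1.

That last approach separates the hosts for subcutaneous MC38 and B16F10 in C57BL/6 mice, and the early masking is known for MC38. In other models, check both. Report every setting you try, and if you use chemoradiotherapy, make your claim specifically about anti-PD-1 given after it.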